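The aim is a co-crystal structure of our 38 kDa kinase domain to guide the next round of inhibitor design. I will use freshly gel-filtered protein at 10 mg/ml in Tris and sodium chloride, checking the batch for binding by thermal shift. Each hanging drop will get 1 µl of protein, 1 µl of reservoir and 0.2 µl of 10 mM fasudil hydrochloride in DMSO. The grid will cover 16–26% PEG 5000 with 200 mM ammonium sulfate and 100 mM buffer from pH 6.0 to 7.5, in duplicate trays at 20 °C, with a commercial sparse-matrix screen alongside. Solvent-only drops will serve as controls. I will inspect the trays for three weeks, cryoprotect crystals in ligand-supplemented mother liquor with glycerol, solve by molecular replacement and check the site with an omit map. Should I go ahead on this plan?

My protein stock is about 260 µM, so each drop starts with roughly 120 µM kinase and 0.9 mM fasudil. That should fill the site if affinity is in the low micromolar range or better. Thermal shift checks binding, ligand in the cryoprotectant limits washout, and the omit map should expose an empty pocket, so occupancy is not my main concern.

The drops also start at 9% DMSO, about 1.3 M, with none in the reservoir. Because DMSO lowers water activity and leaves the drop slowly, the drops could initially swell instead of concentrating. I am fairly confident of the direction, though less sure how much it would delay crystallization over three weeks.

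A more misleading risk is that protonated fasudil meets about a hundredfold excess of sulfate in concentrated PEG. The hydrochloride dissolves readily in water, but a sulfate salt need not stay dissolved here. Any such crystals would appear only with ligand and be absent from my solvent-only controls, exactly as I would expect of a complex. The isoquinoline could confuse UV imaging too. I cannot say this is likely, and diffraction would reveal it, but possibly only after I had spent weeks and protein optimizing the wrong crystals. Leaving out the protein tests this almost for free.

I will go ahead, bringing each reservoir to about 9% DMSO after drawing the aliquots for its drops and before sealing. On the same coverslips, I will set a protein-free drop of gel-filtration buffer, reservoir and fasudil in the usual proportions, and give priority to crystals that have no counterpart in that drop.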